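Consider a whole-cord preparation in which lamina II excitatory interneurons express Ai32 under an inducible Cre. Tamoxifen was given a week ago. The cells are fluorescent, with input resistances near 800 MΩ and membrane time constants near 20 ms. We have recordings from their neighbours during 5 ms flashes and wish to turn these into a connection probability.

Detection requires both a connection and a presynaptic spike. A flash of duration t charges the membrane by ΔV ≈ I × R × (1 − exp(−t/τ)), with resistance R and time constant τ. Here that is 0.18 mV per picoampere of photocurrent I. Roughly 10 pA at one week gives 2 mV, whereas 140 pA at three weeks gives 25 mV. Hence, wait three weeks. These currents reflect just one line, and passive charging cannot predict repeated firing, so count spikes at 0.1, 2 and 10 Hz and map only where firing is dependable.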